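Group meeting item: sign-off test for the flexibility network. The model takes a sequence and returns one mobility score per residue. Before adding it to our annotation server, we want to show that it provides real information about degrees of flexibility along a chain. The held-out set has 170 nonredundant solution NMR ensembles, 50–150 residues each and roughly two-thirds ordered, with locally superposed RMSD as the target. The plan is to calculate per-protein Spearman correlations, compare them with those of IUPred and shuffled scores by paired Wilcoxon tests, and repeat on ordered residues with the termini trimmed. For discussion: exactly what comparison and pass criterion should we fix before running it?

I want to know how a network with no grasp of graded flexibility could pass this test. With a third of residues disordered, merely recognising floppy tails would give a good correlation. Shuffling destroys that pattern, so it is a trivial opponent. The trimmed, ordered repeat largely deals with tails, and 170 nonredundant proteins should give adequate power.

Within ordered regions, however, locally superposed RMSD is generally low in helices and strands and higher in loops. A network that only recognised secondary structure would still correlate with it. It would probably beat IUPred too, because that smoothed disorder score isn't designed to resolve short loops. Every planned comparison could therefore succeed while the server gains nothing over a secondary structure predictor. That seems to me the serious gap.

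Might real skill go undetected? Ensemble spread reflects restraint density and refinement as well as motion, and its range in rigid cores is narrow. This should weaken correlations, so I prefer a modest paired improvement to a high absolute threshold, and would describe the result as predicting ensemble variability.

I would fix one primary comparison, on ordered residues with termini trimmed and the mask defined in advance. The baseline would be a simple regression on sequence-predicted helix, strand and coil probabilities, IUPred score and distance from the nearest terminus. Its competitor would be the same regression plus the network score, with both cross-validated on identical folds split by protein. Passing would require a median per-protein Spearman gain of at least 0.05, a protein-level bootstrap 95% interval excluding zero, and a paired Wilcoxon p below 0.01. The margin is my judgement of a useful gain.

I can't predict whether the network will clear that bar, but I am quite sure that beating IUPred and shuffled scores alone would not establish the claim. Sign-off should rest on the gain over the secondary structure baseline.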